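Dear student,

When does a negative control earn its name? An antibody with its sugars removed can seem inert in binding tests and cell lines, yet direct considerable killing by donors' natural killer cells. Weak contacts may cooperate, or some intact antibody may linger. Either way, passing one test of inactivity doesn't guarantee silence in the cells you care about.

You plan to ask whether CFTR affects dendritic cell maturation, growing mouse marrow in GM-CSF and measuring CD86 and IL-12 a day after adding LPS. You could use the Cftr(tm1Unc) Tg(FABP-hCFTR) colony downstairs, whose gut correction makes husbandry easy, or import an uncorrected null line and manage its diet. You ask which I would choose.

The local mice would also pass a test of inactivity, since a mouse-specific assay would confirm their knockout. But activity that a test overlooks can still drive a response. That assay is your equivalent of the binding test, and what it overlooks is the human rescue gene. Should dendritic cells express it, you might see normal maturation and abandon a sound hypothesis. Unlike the antibody, it has no dose that you can simply lower.

I can only suspect this of dendritic cells. We do know that macrophages grown from the same marrow express human CFTR despite its intestinal promoter, which is why their normal behaviour is no proof that CFTR is expendable.

Import the uncorrected line, and compare littermates. Once the cells have differentiated, assay DNase-treated RNA for both the disrupted mouse region and human CFTR. Include wild-type cells, CFTR-expressing human epithelial cells and reactions lacking reverse transcriptase, then check the protein with an antibody that binds both versions.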